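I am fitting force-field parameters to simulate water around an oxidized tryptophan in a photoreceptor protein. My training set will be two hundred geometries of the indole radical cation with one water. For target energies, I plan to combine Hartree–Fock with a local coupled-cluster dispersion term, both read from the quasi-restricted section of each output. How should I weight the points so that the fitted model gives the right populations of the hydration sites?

Fix the targets before choosing weights, because the fit will inherit their errors. At room temperature, an error of half a kcal/mol between sites changes their population ratio roughly twofold, and quasi-restricted (QRO) reference energies can introduce errors of that order in individual binding energies.

Your method, HFLD, needs restricted orbitals solely for dispersion. Keep that QRO term, but add it to the counterpoise-corrected unrestricted difference, E_UHF(complex) − E_UHF(indole cation) − E_UHF(water). This is usually the more accurate choice for hydrated aromatic cations, whatever you have seen UHF do in MP2. Use TightPNO with TCutPNO = 10⁻⁸, since loose settings blur site differences.

Extract ⟨S²⟩ for the cation and every complex. Only where it is far above 0.75, with 0.2 extra as an approximate flag, should you also try QRO and restricted open-shell totals.

The evidence is modest, so compare one geometry per site with DLPNO-CCSD(T), and use that method wherever its energy decomposition shows large nondispersive correlation. Then fit, favoring thermally accessible geometries while retaining some repulsive contacts.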